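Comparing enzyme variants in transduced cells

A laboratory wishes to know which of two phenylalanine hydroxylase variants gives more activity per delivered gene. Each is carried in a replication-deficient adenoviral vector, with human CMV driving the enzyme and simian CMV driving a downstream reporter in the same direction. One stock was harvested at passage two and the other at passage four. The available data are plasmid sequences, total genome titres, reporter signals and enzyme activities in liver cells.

Dividing activity by genome titre could rank the variants in the wrong order, because the stocks may differ greatly in how many genomes still encode the enzyme. Human and simian CMV promoters, though only about 61% identical, can recombine during propagation and almost eliminate the enclosed gene within three passages. Normalising to the reporter fails too, since it survives behind a hybrid promoter.

The sound comparison uses vectors rebuilt with promoters of unrelated origin, such as human CMV and EF1α, and different polyadenylation signals. To judge whether the existing stocks are usable, take three steps.

1. Digest DNA from each purified stock beside its plasmid, and inspect the enzyme gene fragment for loss relative to backbone bands.
2. Use digital PCR to obtain the gene-to-backbone ratio in virus, and divide it by the plasmid ratio.
3. Multiply the nominal dose by this fraction to obtain the maximum intact dose, and rebuild wherever loss is substantial.

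Passage number cannot substitute for measurement, because the sparse evidence supports no general deletion rate. Rebuilt vectors need the same checks.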